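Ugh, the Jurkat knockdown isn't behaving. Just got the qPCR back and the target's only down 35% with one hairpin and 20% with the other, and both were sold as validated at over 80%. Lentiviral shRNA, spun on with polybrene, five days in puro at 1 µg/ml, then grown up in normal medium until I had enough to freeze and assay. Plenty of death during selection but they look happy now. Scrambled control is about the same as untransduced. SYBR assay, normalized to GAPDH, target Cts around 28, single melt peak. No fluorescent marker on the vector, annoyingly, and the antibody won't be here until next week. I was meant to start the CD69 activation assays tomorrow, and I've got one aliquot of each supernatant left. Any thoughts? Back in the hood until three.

I suspect untransduced or weakly expressing cells survived selection and took over once the puro came off, especially if knockdown slows growth. I'd postpone the CD69 assays.

- At three, put some of each line into 1 and 2 µg/ml puro alongside untransduced Jurkats. Substantial death in your lines over three days supports outgrowth, so repeat the qPCR on survivors. If untransduced cells survive, selection was too weak.
- If they're fully resistant, check the assay with no-RT controls, exon-spanning primers and a second reference gene, since genomic DNA can mask knockdown. Next week's western will settle it.

Save the supernatants until you have a kill curve, then transduce fresh cells, maintain puro and assay early. If knockdown remains poor, switch to new hairpins or CRISPR.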